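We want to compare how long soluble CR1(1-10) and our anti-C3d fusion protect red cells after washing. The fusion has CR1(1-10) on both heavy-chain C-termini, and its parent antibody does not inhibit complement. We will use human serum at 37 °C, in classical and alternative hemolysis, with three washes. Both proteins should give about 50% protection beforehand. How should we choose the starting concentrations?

One might fear that the antibody itself blocks lysis, but its inactivity alone answers that. The harder matter is finding equivalent doses of a single binder and a double one. When targets stand shoulder to shoulder, attachment at one end promotes attachment at the other, so equal numbers of binding sites need not have equal effects.

C3b deposited by the alternative pathway probably allows this for your paired CR1 units. If you matched the proteins by CR1 content, the fusion would start with greater protection in that assay, and you could mistake its head start for persistence.

Match them by measured activity, one pathway at a time. Per mole of intact protein, the fusion is roughly 6 to 12 times as potent as the monomer in the alternative pathway, but only about twice as potent in the classical. Center pilot fusion titrations at one ninth and one half of the respective monomer IC50 values. Run both proteins together at the serum dilution planned for the washout, and cover both plateaus. Then use the four measured IC50 values as your starting concentrations, and confirm equal protection in unwashed wells.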